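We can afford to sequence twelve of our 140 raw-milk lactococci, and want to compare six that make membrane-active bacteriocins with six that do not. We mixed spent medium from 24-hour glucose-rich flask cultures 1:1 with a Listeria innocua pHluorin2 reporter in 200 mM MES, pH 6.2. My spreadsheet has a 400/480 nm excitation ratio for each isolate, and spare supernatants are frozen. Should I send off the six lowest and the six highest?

Repeat the screen with neutralized supernatants and an extra reading at 440 nm before choosing either group. Your cultures probably finished acidic and rich in lactate. Such samples can flatten the reporter's two excitation peaks even in that buffer, leaving a ratio that errs in either direction. You could end up with producers among your six negatives, and the spreadsheet cannot reveal this.

1. Bring each supernatant to pH 6.2 with NaOH. Anywhere from 5.5 to 6.5 will do for this round.
2. Combine 1:1 with buffered reporter cells for 30 minutes. Include sterile medium, 10 µg/mL nisin for complete permeabilization, and neutralized supernatants from a known producer and non-producer.
3. Record 520 nm emission with excitation at 400, 440 and 480 nm.
4. Calculate a = (F400 − 2×F440 + F480)/3200 for every well, however normal its ratio looks. Only a positive value indicates a trough between the peaks. Otherwise, reject the reading, check the pH and repeat. Compare full excitation scans of dim or borderline wells with the controls.
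5. For passing wells, take R = F400/F480 and percent intact = 100×(R − Rnisin)/(Rmedium − Rnisin). Shortlist isolates at 50% or less.
6. Add an equal volume of rich broth and compare the four-hour rise in absorbance at 600 nm with untreated and antibiotic controls. This identifies inhibitors that spare membranes, which could confuse your comparison.
7. Confirm candidates with fresh supernatants at precisely pH 6.2. Keep reserves, since some hits may drop out.

Then sequence six confirmed hits and six valid negatives, remembering that those are negative only for this reporter, dose and culture condition. Evidence on how often the peaks collapse, and why, is thin, so scan your control supernatants both raw and neutralized to see what happens in your system.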